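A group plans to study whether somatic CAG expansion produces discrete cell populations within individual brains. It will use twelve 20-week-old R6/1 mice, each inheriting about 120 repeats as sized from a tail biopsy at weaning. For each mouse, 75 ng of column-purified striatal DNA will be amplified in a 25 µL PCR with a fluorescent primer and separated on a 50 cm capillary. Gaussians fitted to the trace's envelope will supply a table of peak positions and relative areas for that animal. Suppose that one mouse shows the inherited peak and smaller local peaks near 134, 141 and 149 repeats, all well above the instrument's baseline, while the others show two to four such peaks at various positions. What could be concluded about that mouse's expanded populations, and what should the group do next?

Your trace would support somatic expansion, but whether it shows three discrete populations depends on where else the bumps could arise.

The first possibility is chance sampling of templates. At about 6 pg per diploid genome, 75,000 pg ÷ 6 pg gives 12,500 genomes, each with one transgene locus in a hemizygous mouse. A 5% population would contribute 12,500 × 0.05 = 625 molecules, with sampling noise of 1/√625 = 4%. That is too little to invent substantial peaks.

However, this counts molecules entering the tube, and the trace reflects those copied in the early cycles. Long, GC-rich repeats can amplify poorly from genomic DNA. If, for illustration, only 1% contributed, that population would rest on 625 × 0.01, or about six, molecules. A few early successes, each broadened by stutter, could then turn a smooth tail into convincing humps. Nothing stated establishes such inefficiency, but nothing measures it. Height above baseline excludes only detector noise, and differing positions among mice would fit either biology or chance amplification.

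Other explanations are weaker. Stutter mainly produces a ladder of shorter products at one-repeat intervals, rather than separate maxima far above the inherited allele. Denaturing electrophoresis separates heteroduplexes, and products this size are within the capillary's range. Column purification should not select among such similar alleles in long genomic fragments. The Gaussian fit adds no confirmation, since it will describe real and accidental humps equally well.

For now, you can conclude that this striatum contains expanded alleles, with candidate modes near 134, 141 and 149. Even real modes would identify cells sharing repeat lengths, without establishing clones or cell types, and their areas would only approximate cell fractions because shorter alleles amplify better.

Before building the table, run three independent PCRs from each mouse's striatal DNA and retain only peaks that recur at the same positions in the unfitted traces. Reinjecting one product would not test this. Given the generous input, I expect the prominent peaks to recur, with moderate confidence, and am less sure of the smallest.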